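Annealing DNA origami is meant to fold strands into separate, well-formed objects. I've been reading that even complex designs can finish within hours, and that days of cooling mostly add aggregates, probably because finished pieces stick together. The general point seems to be that treatment added for certainty can ruin something already made.

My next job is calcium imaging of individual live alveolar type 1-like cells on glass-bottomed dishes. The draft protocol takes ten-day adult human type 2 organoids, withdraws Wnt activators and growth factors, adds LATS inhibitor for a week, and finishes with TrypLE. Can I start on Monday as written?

I too have an extra push built in, with the same risk of overshooting. LATS inhibition is my folding step, withdrawal my prolonged anneal, and healthy singlets my separate objects. The combination can leave compact, vacuolated organoids that won't come apart intact, so I might record injury as signalling. The cause is unknown, and my established alternative changes the medium, whereas origami needs less time.

I'll revise the draft to use inhibitor in complete expansion medium, since AGER appears without withdrawal. I'll start at 10 µM TRULI for seven days and allow up to thirty minutes of digestion at 37°C, pipetting and checking every four. Because the culture will be mixed, I'll identify cells by AGER and describe them as largely transitional.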